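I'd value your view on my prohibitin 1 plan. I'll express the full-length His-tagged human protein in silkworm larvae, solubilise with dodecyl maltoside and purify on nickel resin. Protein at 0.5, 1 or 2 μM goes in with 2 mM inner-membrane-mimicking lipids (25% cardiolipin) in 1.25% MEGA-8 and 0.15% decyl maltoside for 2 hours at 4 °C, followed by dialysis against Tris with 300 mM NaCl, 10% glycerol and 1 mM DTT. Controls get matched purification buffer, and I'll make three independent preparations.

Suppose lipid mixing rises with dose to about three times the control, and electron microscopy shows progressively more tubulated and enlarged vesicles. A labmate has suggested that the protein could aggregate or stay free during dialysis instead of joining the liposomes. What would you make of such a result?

If the conclusion proved wrong despite clean controls, dialysis would be the step to revisit, because buffer controls cannot show where the protein or its bound detergent ends up. Some prohibitin could indeed aggregate or remain free. However, it has a hydrophobic N-terminal anchor, associates with cardiolipin-rich membranes, and loses its detergent in the presence of 1,000 to 4,000 lipids per protein, all of which favours association. Protein that never contacted membranes would also be unable to tubulate them. Partial loss would lower the effective dose and understate potency. To overturn the reading, aggregates would themselves have to drive both lipid mixing and progressive tubulation, whereas clumped vesicles would be their likelier product.

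The less visible risk is dodecyl maltoside carried on the protein, which dialyses slowly, rises with dose and is not matched by purification buffer. At a rough 50 to 100 molecules per protein, the top dose would add 0.1 to 0.2 mM against 2 mM lipid before dialysis. That is well below solubilising levels and small beside the roughly 3 mM decyl maltoside initially shared by all samples, although more persistent. It could contribute to lipid exchange, but is unlikely to explain both readouts after thorough dialysis. It would matter more if the stock had been heavily spin-concentrated, in which case a protein-free control spiked with the measured detergent amount would settle it.

The likeliest reading is that prohibitin 1 associates with these liposomes and promotes dose-dependent lipid mixing and membrane remodelling. The labmate's concern bears mainly on how much protein is responsible, so doses should be reported as protein added, with flotation used if activity per bound protein is wanted. Enlargement together with lipid mixing is consistent with fusion, although claiming complete fusion would require content mixing.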